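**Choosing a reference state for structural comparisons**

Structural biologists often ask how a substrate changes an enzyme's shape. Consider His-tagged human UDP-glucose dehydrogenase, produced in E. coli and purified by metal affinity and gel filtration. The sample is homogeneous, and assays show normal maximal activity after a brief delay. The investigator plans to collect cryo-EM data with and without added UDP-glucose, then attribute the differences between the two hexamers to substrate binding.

A sample with nothing added is not necessarily unliganded. This enzyme retains bacterial UDP-4-keto-xylose on most subunits, even through high salt, dialysis and gel filtration. The inhibitor causes the assay delay, raises apparent Km values and stabilizes the inactive hexamer, so the intended reference would largely represent an inhibited complex.

Remove it while the protein is on the affinity column. After the ordinary washes, run **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the nucleotide peak at 260 nm has passed. Exclude glycerol, which complexes borate and lowers the pH. Elute with 300 mM imidazole in 50 mM phosphate, pH 7.8, and dialyze. The procedure is established on cobalt resin, so Ni-NTA users should check the wash for lost protein.

Before preparing grids, scan an aliquot at about 7 mg/mL, boil it for one minute, cool, centrifuge and scan the supernatant. Divide nucleotide (supernatant A262/9,820) by subunits ([original A280 − supernatant A280]/50,600). Occupancy should approach zero and the delay should vanish. Otherwise, wash longer.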